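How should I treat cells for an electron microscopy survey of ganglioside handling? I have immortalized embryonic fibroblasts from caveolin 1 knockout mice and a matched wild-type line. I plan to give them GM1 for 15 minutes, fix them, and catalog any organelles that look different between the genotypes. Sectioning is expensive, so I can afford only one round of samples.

Lengthen the treatment to hours. In some immortalized mouse fibroblast lines, caveolin 1 knockouts build up added glycosphingolipid in late endosomes or lysosomes after prolonged loading, yet resemble wild type at 15 minutes. Your survey could miss the compartment that changes.

Labs disagree on this effect, so test your lines by fluorescence first. Load both with 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C, wash, and chase for 1 hour at that temperature. Image live with 20 nM LysoTracker Deep Red, including ice-bound and 15-minute controls to check labeling. With genotypes hidden, score the fraction of each cell's BODIPY signal overlapping LysoTracker. You are looking for a knockout excess that appears only after long loading.

The buildup also occurs with untagged GM1, so prepare the microscopy samples with 5 µM GM1 and 0.2% BSA for 3 hours at 37 °C. Unloaded cells will reveal preexisting inclusions, although appearance won't identify the stored lipid.

If the pilot shows the late difference, spend your sectioning budget on 3-hour and unloaded samples of both genotypes.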